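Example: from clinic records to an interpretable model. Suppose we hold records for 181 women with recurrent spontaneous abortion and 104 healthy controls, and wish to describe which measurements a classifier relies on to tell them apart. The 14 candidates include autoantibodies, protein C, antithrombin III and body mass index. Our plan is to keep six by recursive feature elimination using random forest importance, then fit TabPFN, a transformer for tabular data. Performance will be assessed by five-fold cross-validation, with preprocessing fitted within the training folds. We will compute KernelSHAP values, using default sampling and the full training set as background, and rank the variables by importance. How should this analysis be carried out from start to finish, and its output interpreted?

Let's begin with what SHAP responds to: how the model's prediction changes when a woman's measurements are replaced with background values. If none of our variables carried information, we would still select six and obtain a tidy ranking. Held-out performance tells us whether that ranking reflects real discrimination. Elimination must therefore count as preprocessing and stay inside the folds, so that pure noise gives an area under the ROC curve near 0.5.

What could hide a signal? Default forest importance favours continuous variables over binary ones, so a weak positive-or-negative autoantibody could lose its place to body mass index. Correlated clotting measurements can also substitute for each other. These effects are most likely to change the marginal selections. They limit what we can say about discarded variables, but SHAP still describes the classifier we built.

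Could KernelSHAP's sampling scramble the ranking? Six inputs give only 64 subsets, which the default budget covers completely. Using the full training background costs computing time but adds no subsampling error.

We can go ahead, then, with five stratified folds. In each, we fit imputation and encoding, eliminate down to six variables, fit TabPFN and predict the held-out women. We explain their predicted probabilities against that fold's real training records, and rank variables by mean absolute SHAP value, counting unselected ones as zero. We report discrimination, selection frequency and the direction of each contribution, then refit on all 285 women for the final model. Provided discrimination is clearly above chance, consistently high-ranking variables are the measurements this classifier relies on to separate these groups. They need not cause miscarriage, since treatment or sampling time can also separate patients from controls, and omitted variables need not be irrelevant. The baseline prediction of about 0.64 reflects our case mix, so the outputs are not population risks.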